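A raised white ring of elongated cells can appear on a yeast lawn beside a toxin-producing colony. Yet clearing, death staining and colony counts may all report no response, because each registers only inhibition or death. Tests with a common blind spot agree without checking one another.

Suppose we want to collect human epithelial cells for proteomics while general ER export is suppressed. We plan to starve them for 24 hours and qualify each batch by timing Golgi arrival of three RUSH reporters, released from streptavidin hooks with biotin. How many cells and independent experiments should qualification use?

Replication reduces scatter but preserves any fault that the measurements have in common. As the lawn tests all depend on growth or survival, these reporters all depend on biotin uptake and unhooking. Starvation may slow that step, so batches exporting normally could qualify as suppressed.

Indeed, after a day's starvation, RUSH can remain delayed while other export assays look normal, although the reason is unsettled. Spend the replicates on different mechanisms. Alongside one RUSH reporter, measure an aggregating FKBP cargo released with 50 µM SLF ligand, and endogenous SNAP-tagged ERGIC-53, which needs no release. Start with 20 cells per condition in three independent experiments, comparing fed, 2-hour and 24-hour cultures. Harvest at a time when all three assays show slowing.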